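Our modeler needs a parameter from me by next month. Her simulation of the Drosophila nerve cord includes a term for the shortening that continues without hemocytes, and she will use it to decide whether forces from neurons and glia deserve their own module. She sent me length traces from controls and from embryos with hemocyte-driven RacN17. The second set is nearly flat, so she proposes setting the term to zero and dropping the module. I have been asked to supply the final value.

Her decision rests on those flat traces representing an embryo without hemocytes, and they don't. RacN17 leaves the cells alive in the head, where they keep laying down collagen IV. That comes with herniated guts, misshapen cords and a more complete stall than true absence produces. If I fit these traces, I will credit hemocytes with too much, and she may discard a module she needs.

Could I just adjust the value? No, the evidence is too sparse to give more than the direction of the error. Interfering with collagen assembly only partly relieves the damage, so that would not give me a clean baseline either. I need embryos that lack the cells, and I can plot them against her traces to see the gap myself.

I'll order a serpent allele that stops hemocytes from forming, and bring in a GAL4-independent cord label and a marked homolog for recognizing siblings. Early hemocyte-driven hid is my fallback, though I would have to validate the killing.

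Before filming, I'll stain one batch at stages 13–14 and another later, counting cells everywhere, especially in the head. Ideally I'll also see less collagen IV on the cord and no anterior pileup. Survivors would probably make her term too large, so I would have to drive hid harder or label the depletion partial.

Then I'll follow tail position and length every three minutes from stage 15, comparing equal ages through the roughly three-hour fast phase and nine-hour slow phase. Throughout, I'll log herniation, kinking and severing, report their frequencies, and analyze those embryos apart.

S is (initial length − final length)/initial length. The hemocyte-dependent share is 1 − S(depleted)/S(control), so her term is the remainder, S(depleted)/S(control). I must tell her that the lost share includes functions such as corpse clearance, and that the remainder doesn't identify which cells generate the force. For now, the module should stay.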